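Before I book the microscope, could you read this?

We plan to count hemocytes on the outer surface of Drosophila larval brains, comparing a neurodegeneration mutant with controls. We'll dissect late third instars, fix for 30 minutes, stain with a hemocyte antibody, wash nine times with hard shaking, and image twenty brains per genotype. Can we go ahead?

Run a pilot first. Your target is exposed during handling, and easily detached material can vanish without reflecting biology. Crab hormone stores, for instance, look spent when small, hormone-rich regions are lost in dissection.

Hard shaking might similarly bare both genotypes and give a false negative. On imaginal discs it can, while omitting washes leaves a noisy load of loose cells. In between, recruited cells stay preferentially, probably by gripping better, and that is the signal.

Reports are mixed and brains may differ, so check. Using a genetic reporter and a known recruiting condition, compare zero to five gentle 10-minute washes with your full protocol. Look around three or four for low, consistent controls with cells still on the positive sample, and standardise there.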